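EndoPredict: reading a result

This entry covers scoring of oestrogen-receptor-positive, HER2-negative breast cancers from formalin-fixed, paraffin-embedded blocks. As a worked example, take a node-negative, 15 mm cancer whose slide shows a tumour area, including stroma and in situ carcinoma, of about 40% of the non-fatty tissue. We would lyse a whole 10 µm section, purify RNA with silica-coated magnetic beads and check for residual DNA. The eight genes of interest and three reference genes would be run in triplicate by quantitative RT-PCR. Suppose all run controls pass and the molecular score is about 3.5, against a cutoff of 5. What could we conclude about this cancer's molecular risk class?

The cancer is molecularly low risk, since 3.5 lies well below the cutoff of 5.

A whole section includes non-tumour RNA, which could distort the score if tumour were scarce. However, 40% exceeds the assay's usual minimum tumour area of 30%. Carcinoma is also generally more cellular than surrounding fibrous tissue and fat, so it contributes more RNA than its area suggests. Normalisation to the reference genes corrects for total input, and any remaining admixture effect is very unlikely to span 1.5 points. The result can be reported without macrodissection.

For treatment decisions, the score is combined with tumour size and nodal status as EPclin, which would also be low risk here.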